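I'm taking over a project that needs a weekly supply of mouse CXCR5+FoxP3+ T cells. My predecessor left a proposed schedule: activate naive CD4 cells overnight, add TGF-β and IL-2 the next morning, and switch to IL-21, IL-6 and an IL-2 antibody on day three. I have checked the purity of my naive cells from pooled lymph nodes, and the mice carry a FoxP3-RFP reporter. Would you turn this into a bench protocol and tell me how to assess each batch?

I would replace that schedule with one continuous culture. TGF-β can produce both markers when it is present at activation, but the overnight wait would forfeit nearly all CXCR5, and the IL-2 supplement would suppress it further. The final switch would then raise CXCR5 while draining FoxP3. IL-6 and IL-21, together with TGF-β, suit Tregs purified from immunised mice, whose FoxP3 is more durable than that induced in a dish.

1. Prepare a 96-well flat-bottom plate by coating it with 2 µg/mL each of anti-CD3 and anti-CD28.
2. Make up complete RPMI containing TGF-β, anti-IFN-γ and anti-IL-4 as the sole additions. Reasonable first doses are 5 ng/mL for TGF-β and 10 µg/mL for either antibody, and you should titrate them.
3. Suspend the naive cells in this medium at 2×10⁵ per mL and plate 200 µL, giving 4×10⁴ per well. Meet larger orders with additional wells, since density is likely to affect IL-2.
4. For your first batch, help place the gates by including a TGF-β-free well, an IL-2-supplemented well and an IL-6/IL-21 well.
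5. Incubate without transferring the cells or manipulating IL-2. What they release themselves preserves FoxP3 and leaves room for CXCR5. Only about a tenth will be double-positive at a day and a half, so resist intervening.
6. Collect CXCR5+RFP+ cells at three and a half days. They should make up about 40% of the culture or more.

To assess a batch, stain for FoxP3 protein, as RFP may linger without it. You want abundant Bcl6 and PD-1, little CD25, and detectable GITR and c-Maf, along with inhibition of Tfh-induced IgG1 switching in B cells. A batch skewed towards FoxP3 alone suggests that TGF-β went in late or IL-2 ran high. A skew towards CXCR5 alone suggests that IL-2 ran low.

These expectations derive from a single laboratory, so record your first few yields before promising a weekly number.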